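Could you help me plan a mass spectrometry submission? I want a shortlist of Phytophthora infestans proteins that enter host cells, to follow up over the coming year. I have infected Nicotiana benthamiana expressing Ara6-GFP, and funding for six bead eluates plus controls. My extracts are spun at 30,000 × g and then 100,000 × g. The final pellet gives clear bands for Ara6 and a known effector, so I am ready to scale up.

Capturing from the final pellet is conventional, but it could leave your shortlist nearly empty. Those crude bands may come from different vesicles, including the pathogen's own. Effectors tend to co-purify with Ara6 mainly from the 30,000 × g pellet, probably because larger endosomal compartments land there. Resuspend that pellet without detergent and use its anti-GFP eluates for your submission. Few effectors have been examined, so first blot captures from both pellets using equal tissue. Confirm the choice by your known effector's total signal and its ratio to recovered Ara6.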